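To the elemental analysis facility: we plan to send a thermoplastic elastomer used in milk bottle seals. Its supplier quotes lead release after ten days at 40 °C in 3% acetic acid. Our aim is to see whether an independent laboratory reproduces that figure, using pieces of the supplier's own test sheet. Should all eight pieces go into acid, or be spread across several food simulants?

Differences between lots would ordinarily cloud such a comparison, but you have the very same sheet. Relying on one liquid for a dairy elastomer did make me pause, since what one solvent leaves in place another may remove. Acid can greatly understate the lead or nickel released into 50% ethanol, so approving a seal for mixed uses takes both, judged by the higher value.

That misleads only when the acid figure is treated as a ceiling. You are asking whether it is reproducible, and no ethanol reading, however large, could change the answer. We'll put all eight in acid, with blanks, matching the supplier's time, temperature and ratio of area to volume.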